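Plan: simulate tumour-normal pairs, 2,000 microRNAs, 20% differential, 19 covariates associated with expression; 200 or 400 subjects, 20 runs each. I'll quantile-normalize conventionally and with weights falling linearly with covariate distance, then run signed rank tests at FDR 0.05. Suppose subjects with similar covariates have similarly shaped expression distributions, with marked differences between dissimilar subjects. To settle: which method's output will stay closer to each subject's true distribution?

The covariate-weighted output should stay closer to each subject's true distribution, at both 200 and 400 subjects.

Conventional quantile normalization gives every sample the same reference distribution, averaged over everyone. Here the true shapes differ markedly, so it erases real differences and most distorts the subjects furthest from that average. Weighting builds each subject's reference mainly from similar subjects, whose shapes resemble its own, so more of the true shape survives.

Could the weights just add noise? Uneven weights reduce the effective number of subjects behind each reference, and with irrelevant covariates that would buy nothing. But these covariates track distribution shape by construction, and linear weights over hundreds of subjects still average many samples. The extra variance should be small beside the bias removed.

Recovery will be partial, because dissimilar subjects still get some weight and pull each reference towards the overall mean. To measure the gain, compare normalized with true quantiles for each subject across the 20 runs, since the signed rank results measure detection of differential microRNAs.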